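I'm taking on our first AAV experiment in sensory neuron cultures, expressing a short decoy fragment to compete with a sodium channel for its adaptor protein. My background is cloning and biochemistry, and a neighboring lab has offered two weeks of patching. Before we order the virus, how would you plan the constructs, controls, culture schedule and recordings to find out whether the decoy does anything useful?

I'd make sodium current density the primary endpoint, and book the patching only after confirming expression and competition.

1. Fuse the decoy to a fluorescent protein through a flexible linker, which stabilizes short fragments. Use CAG or human synapsin. Make a binding-dead mutant as your main control, plus fluorophore alone.
2. Before packaging, confirm by co-immunoprecipitation in HEK cells that only the decoy displaces the adaptor. Check the ITRs too.
3. Pilot AAV6 or PHP.S reporter virus at 10,000, 100,000 and 300,000 genomes per cell. Choose the lowest dose that labels well with healthy cells.
4. Culture adult DRG on polylysine and laminin with constant NGF, infect the next day, and record about seven days later. Stagger at least four preps, each containing every group.
5. Long neurites spoil voltage clamp, so gently replate the day before recording, and rehearse this beforehand.
6. Include sensitized coverslips, given 250 µM 8-Br-cAMP for 30 minutes at 37°C just before recording, and confirm this raises control current. For Nav1.8 and ankyrin-3, put most cells here, since a working decoy may look inert at rest, probably because ankyrin retains newly delivered channels. Other pairs may differ, so pilot both states.
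7. Record blind and interleaved, aiming for 15 to 20 fluorescent, size-matched cells per group. Start with about 35 mM external sodium, a cesium internal and a -100 mV holding potential, adding 300 nM TTX for Nav1.8. Collect activation and inactivation curves, and analyze by prep.

If current falls, spend the remaining days on rheobase and firing in physiological solutions. If transduction is poor or channel expression drifts, nucleofect fresh neurons and record at 48 hours.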